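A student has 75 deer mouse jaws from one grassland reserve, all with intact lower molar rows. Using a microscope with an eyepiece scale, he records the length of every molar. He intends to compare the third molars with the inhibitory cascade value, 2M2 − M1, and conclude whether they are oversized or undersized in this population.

1. Why can't lengths settle this?

Width may change differently along the row, so crown area can give the opposite verdict. Neither measure is established as better.

2. What should he do?

He should add widths and estimate area as length times width. For both measures, he should calculate each jaw's D = (M3 − 2M2 + M1)/M1 and bootstrap a 95% interval for the mean.

3. How should he report it?

He should state each measure's direction separately. Plain "oversized" needs both intervals above zero, and "undersized" needs both below.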